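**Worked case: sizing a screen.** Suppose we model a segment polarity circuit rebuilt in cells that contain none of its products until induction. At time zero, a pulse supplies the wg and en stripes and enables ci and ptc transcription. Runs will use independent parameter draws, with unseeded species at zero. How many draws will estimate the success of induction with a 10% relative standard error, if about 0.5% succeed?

Correlated samples would inflate the number required, but these draws are independent.

The count does rest on runs in which regulators climb from nothing, and such a climb can steer a multistable circuit to a different fate. In an embryo model this creates a bias: ci and ptc precede en, so zeroing them gives WG an artificial lead over the repressor CN.

It is artificial, however, only if the regulators should have been there. These cells really lack them, and any race between WG and CN is part of the induction being tested. The zero start is correct.

For rare successes, relative standard error is about one over the square root of their number. We therefore need 100 successes, and should schedule 100/0.005, or 20,000, draws.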